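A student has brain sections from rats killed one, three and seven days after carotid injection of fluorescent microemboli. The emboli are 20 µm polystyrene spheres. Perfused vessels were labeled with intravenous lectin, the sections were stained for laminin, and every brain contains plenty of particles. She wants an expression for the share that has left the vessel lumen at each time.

Start with the N particles that lodged in the sampled tissue. At collection, L lie within the lumen, W lie outside it but within laminin, P lie beyond laminin, and D have degraded. Thus N = L + W + P + D, and the microscope sees only the first three terms.

With small fibrin clots in rats, D can approach N within a day. Nothing then remains to classify, which is why fibrin calls for sampling within hours and a durable marker of delivery. These emboli are polystyrene, which the body does not dissolve, so D is effectively zero. Their abundance also confirms that each injection worked. The schedule is sound, and ordinary proportions will do.

The share outside the lumen is therefore (W + P)/(L + W + P), and the share fully in the parenchyma is P/(L + W + P).

She should score each sphere against the lectin and laminin signals, calculate both shares for each rat, and summarize across rats for each day. The resulting curves describe bead extravasation over the week.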